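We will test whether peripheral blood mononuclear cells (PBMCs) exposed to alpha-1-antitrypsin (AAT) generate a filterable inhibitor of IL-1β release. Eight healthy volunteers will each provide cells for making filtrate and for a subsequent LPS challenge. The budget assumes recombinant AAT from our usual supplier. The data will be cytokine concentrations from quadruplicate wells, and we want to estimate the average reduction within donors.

Material. The primary analysis will use native Zemaira, whose filtrates lower IL-1β release by about a quarter to a half. Recombinant AAT, Prolastin, affinity-purified AAT and oxidized Zemaira give no detectable reduction. Relying on the budgeted protein could therefore produce a negative answer however accurately we matched dose and buffer. It will enter only as a pilot arm beside Zemaira in the first four donors.

Procedure. Both products will be exchanged into PBS and protected from oxidants. PBMCs will receive 4 mg/ml AAT for 30 minutes in serum-free RPMI. Supernatants will pass through a 3 kDa filter to remove intact AAT, which is inhibitory itself. Control filtrates will come from PBS-treated cells and from each product incubated without cells. Fresh PBMCs will spend six hours in each filtrate with 1 µg/ml LPS.

Outcome. We will measure secreted IL-1β and calculate, for each donor, percent reduction = 100 × (1 − test mean / PBS control mean). We will report every donor's value and the mean with its 95% confidence interval, keeping products separate. We expect no detectable change in TNF, IL-6 or IL-8.

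Interpretation. A difference between products will not identify its cause. Free Cys232 in Zemaira is the leading explanation, although an oxidation-sensitive conformation or co-purified protein could also account for it. Thiol content will therefore not be an acceptance criterion. Conclusions will cover the recorded lots and healthy cells without serum.

Decision rules. Suppression by a cell-free filtrate will halt interpretation until carryover is addressed. A product passes if release is consistently below the same donor's PBS control by more than replicate scatter. If neither passes, we will troubleshoot the assay and the Zemaira lot. If the recombinant protein passes, it may be used in later work. If only Zemaira passes, we will finish with Zemaira alone.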